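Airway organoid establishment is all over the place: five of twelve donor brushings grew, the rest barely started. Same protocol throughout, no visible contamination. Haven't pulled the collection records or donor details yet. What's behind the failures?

My best bet is variation in how many viable basal cells each brushing delivered, though that is provisional until you see the records. In order, I would consider:

1. Poor sampling. Light brushings yield mostly ciliated cells and mucus. Request two or three brushes per donor, rinse the bristles thoroughly, and seed by viable count, using fewer domes for sparse samples.
2. Transport. Delays, drying or prolonged time in saline reduce viability. Supply cold collection medium and process the same day, plating with 5 to 10 µM Y-27632.
3. Donor biology. Age, smoking and airway disease can reduce progenitor capacity. Seed these samples densely and allow three weeks before giving up.
4. Reagent drift. An unchanged protocol can hide weak R-spondin or ageing medium. Test current reagents on one of your successful lines and replace them if it struggles.

Pull the records first and list all twelve by date, with operator, airway site, time to plating, yield, viability, diagnosis and reagent batch. Clustering by operator or yield suggests sampling, by delay suggests transport, and by date suggests reagents. Twelve samples will give you a lead rather than proof.

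On the next brushings, save a little for a cytospin stained for KRT5 and p63 to measure basal content. If samples remain sparse, expand them on collagen in basal cell medium before embedding.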